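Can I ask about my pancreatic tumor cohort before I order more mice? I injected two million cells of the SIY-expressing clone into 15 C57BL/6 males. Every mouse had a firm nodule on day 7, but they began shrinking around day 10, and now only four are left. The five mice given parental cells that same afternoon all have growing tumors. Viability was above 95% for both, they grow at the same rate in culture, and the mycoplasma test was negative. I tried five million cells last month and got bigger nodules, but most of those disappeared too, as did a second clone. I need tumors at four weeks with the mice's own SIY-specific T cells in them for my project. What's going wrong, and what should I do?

Your mice are almost certainly rejecting the tumors through SIY. Shrinkage from day 10 fits a primed CD8 response, and the parental controls and second clone argue against bad cells or technique. More cells won't fix it, so hold off on the big order.

My first choice would be a single 200 µg intraperitoneal dose of depleting anti-CD8, such as clone 2.43, on the day you implant 2.5 to 5 million cells. The tumor establishes while CD8 cells are absent. They return by about three weeks and can infiltrate abundantly, with exhaustion markers, probably because the tumor keeps supplying antigen. That suits your four week harvest.

Take and recovery may vary, so pilot it against an isotype control. Check blood after a few days and then weekly, using a CD8 stain that the depleting antibody doesn't block, and confirm SIY-specific cells in the tumors. Their repertoire and residency may not be normal. Early depletion can also weaken later immunotherapy, so if you plan any, include undepleted treated controls and compare CD103 on SIY-specific cells.

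If you need to avoid depletion, doxycycline-inducible SIY lets the tumor establish before the mouse sees the antigen. Pick a clone with minimal leak, implant your usual parental dose, and induce at about 50 to 100 mm³, around day 10 to 14, with 625 mg/kg chow or 2 mg/mL in the water. That leaves two weeks for an endogenous response. Include uninduced mice, since the Tet regulator can itself be immunogenic.

Alternatively, sort low and intermediate expressers and pilot two or three clones in five mice each. Lower expression often permits growth while still priming T cells. Any fluorescent or selection marker could be adding to rejection, so include a vector-only group.

Progressive growth after depletion, or in Rag1 knockouts, confirms immune rejection. Sooner still, stain blood from your regressors with Kb-SIY multimer, using the parental mice as controls.

Don't discard the four remaining tumors. Harvest them at four weeks, if humane limits allow, and check for both SIY-specific T cells and retained antigen, because escapers often lose SIY or MHC I. Test Kb after overnight interferon gamma. If one retains both, a line derived from it may take more reliably.

You could also accept your roughly one in four take rate and scale up, though you'd be studying a selected set of escapers.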